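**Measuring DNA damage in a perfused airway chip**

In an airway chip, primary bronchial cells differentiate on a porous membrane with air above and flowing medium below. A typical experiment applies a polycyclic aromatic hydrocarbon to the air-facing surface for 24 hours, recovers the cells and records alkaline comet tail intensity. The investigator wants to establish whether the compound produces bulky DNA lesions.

Detection relies on stalling excision repair, and differentiated epithelium tolerates less of this than monolayers do. The conventional 1 mM hydroxyurea plus 10 µM cytarabine increases damage in solvent controls, obscuring responses. Perfuse a descending series centered on 0.25 mM plus 2.5 µM throughout exposure. At every level, compare solvent with roughly 0.57 µg/cm² apical benzo[a]pyrene. Adopt a mixture that reveals damage without cytotoxicity and leaves controls around 20% tail DNA. Because these amounts derive from limited work on inserts, verify them for each device and donor.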